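A test that needs two things will report failure when either is missing. Rats recovering from spinal injury, for example, are timed on a rotating rod, which needs both ability and willingness. Scoring refusals as zero makes capable animals look disabled, so attempts should be recorded separately from performance.

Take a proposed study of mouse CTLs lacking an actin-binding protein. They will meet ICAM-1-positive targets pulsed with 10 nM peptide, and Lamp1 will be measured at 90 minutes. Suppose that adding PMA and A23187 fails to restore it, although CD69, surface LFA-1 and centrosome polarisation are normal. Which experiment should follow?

Here secretion is the performance, and taking hold of the target is the attempt. Lumping them together risks diagnosing broken granule machinery in cells that merely lose their grip.

The drugs bypass TCR signalling, but robust degranulation can still require integrin contact, and none of those normal markers proves that integrins work. This is not seen everywhere, so check it with drugs-only wells and 10 µg/mL LFA-1 blocker. Then score attempts: mix differently labelled cells 1:1, spin at 100 × g, incubate, fix, and divide conjugates by all T cells. Unlike a rat's refusal, failed attachment may be the very defect sought. If conjugation falls, test ICAM-1 binding and integrin pulling separately, leaving granule fusion until contact is accounted for.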